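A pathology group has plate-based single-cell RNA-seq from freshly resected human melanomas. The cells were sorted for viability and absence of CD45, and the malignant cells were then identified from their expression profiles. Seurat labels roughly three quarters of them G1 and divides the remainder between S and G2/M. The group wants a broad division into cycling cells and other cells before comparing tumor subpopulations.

Cells raise one set of transcripts around DNA replication and another around mitosis, so their RNA carries a rough record of phase. Any single transcript is detected unreliably, which is why we average over a set. That average also depends on how well the cell was sequenced, which is why we subtract control genes of similar abundance. A cell with neither set elevated is assigned to G1 by elimination.

Elimination can mislead when the markers suit the cells poorly. In purified S-phase mouse embryonic stem cells scored alone, most cells can be called G1, with species or cell-type mismatch the suspected cause. Staging such cells calls for markers derived against the fraction of the genome replicated in each cell.

These cells, however, come from human melanoma, the kind of material behind the default lists, and nothing selected them for S-phase. Many tumor cells are not dividing at any given moment, so a G1 majority is reasonable. The usual procedure applies.

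1. Remove poor libraries and log-normalize the counts, so that depth does not dominate the averages.
2. Run CellCycleScoring on the malignant cells, supplying cc.genes$s.genes and cc.genes$g2m.genes. Each score is the mean expression of the markers minus the mean expression of their controls.
3. Accept the standard rule. A cell with two negative scores is G1, and any other cell takes the phase with the higher score.
4. Make the routine check that PCNA and MCM genes are enriched in the S group, and TOP2A and MKI67 in the G2/M group.
5. For each subpopulation within each tumor, calculate the cycling fraction as (S calls + G2/M calls) / all cells.

Report the remainder as G0/G1, since these scores do not separate resting cells from G1 cells. The comparison can proceed without paired DNA sequencing or new markers.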